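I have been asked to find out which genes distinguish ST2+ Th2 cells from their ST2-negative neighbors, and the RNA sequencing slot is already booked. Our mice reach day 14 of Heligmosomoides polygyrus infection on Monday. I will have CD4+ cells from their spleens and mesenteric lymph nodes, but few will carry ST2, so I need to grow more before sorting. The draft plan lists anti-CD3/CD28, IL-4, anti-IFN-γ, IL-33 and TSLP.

My libraries depend on getting enough ST2+ cells, so the activating antibodies have to go. Infection has already primed these cells, and anti-CD3/CD28 lowers both the frequency and number of ST2+ cells, even alongside IL-33. I will grow total CD4+ cells for five days in uncoated wells with 100 U/mL human IL-2 and 25 ng/mL mouse IL-33, which suffice for a tissue-resident-like phenotype. IL-4 and anti-IFN-γ are unnecessary. TSLP raises yield only with IL-25, and that combination's cells are less well characterized, so I will omit both for sequencing.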